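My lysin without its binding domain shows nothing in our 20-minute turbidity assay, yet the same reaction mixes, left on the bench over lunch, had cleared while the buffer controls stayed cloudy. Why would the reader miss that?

The reader probably missed nothing, because the lysis happened after it stopped. Without its binding domain, a lysin often works much more slowly, and slow lysis often starts with a lag, possibly because enough wall has to be cut before cells burst. That can give a flat 20 minutes followed by clearing an hour later. Your cloudy buffer controls suggest the activity is real.

Repeat it for three to four hours, longer if the curves haven't levelled off, reading every two minutes in a sealed plate with brief shaking. Run your current concentration and five and ten times more, alongside full-length enzyme and buffer controls. Higher doses should shorten the lag. Compare lag and steepest slope separately at equal molarity, since an initial rate will read as zero and a late starter may still clear quickly. After correcting for control decay, take the lag as the time where the steepest tangent crosses the starting OD.

If the reader was at 37 °C, the truncated protein might instead be unstable there yet work on the cooler bench. Leave a duplicate plate at room temperature, and if only that one clears, assay at 25 °C. Also flick the cleared mixes, because lysins can clump cells, which then settle. Cloudiness that returns means settling, whereas true lysis stays clear, and a quick look by phase contrast will confirm it.

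If it's real but inconveniently slow, try dropping the NaCl to about 50 mM, as isolated catalytic domains often rely on charge to stick to the wall.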